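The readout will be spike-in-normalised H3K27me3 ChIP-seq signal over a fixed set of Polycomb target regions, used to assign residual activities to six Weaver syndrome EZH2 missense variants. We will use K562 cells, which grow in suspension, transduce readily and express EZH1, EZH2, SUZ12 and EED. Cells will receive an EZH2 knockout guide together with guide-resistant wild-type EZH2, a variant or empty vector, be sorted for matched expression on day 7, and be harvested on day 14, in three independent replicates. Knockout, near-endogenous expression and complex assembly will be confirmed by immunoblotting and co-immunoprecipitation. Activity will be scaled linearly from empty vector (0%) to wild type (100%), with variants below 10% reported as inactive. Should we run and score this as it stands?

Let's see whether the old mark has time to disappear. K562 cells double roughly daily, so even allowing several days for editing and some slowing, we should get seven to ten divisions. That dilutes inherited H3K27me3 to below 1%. So nearly everything we measure is newly written, either by the introduced EZH2 or by EZH1. Is EZH1's share the same with empty vector as with a variant? The subtraction assumes so. Without EZH2, though, EZH1 has SUZ12 and EED to itself, while any variant that assembles will compete for them, whether or not it methylates anything. Empty vector could then carry a background that the rescued cells lack, and the expression and assembly checks would still look perfect.

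Suppose, just for scale, that wild type gives 100 units, empty vector 28 and an assembled but dead enzyme 10. A variant giving 31 scores about 4% and is called inactive, although it restores about 23% of the range above the dead enzyme. A truly inactive one scores minus 25%. I can't tell from the design how large the real gap is, but a modest one would change our calls, and measuring it takes only one more construct.

So I'd change the zero before running this. Add a catalytically dead EZH2 to all three replicates, confirm that it expresses and assembles like wild type, and set that as 0%. Report empty vector separately on the new scale to show any gap, and apply the 10% cutoff only to the rescaled scores.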